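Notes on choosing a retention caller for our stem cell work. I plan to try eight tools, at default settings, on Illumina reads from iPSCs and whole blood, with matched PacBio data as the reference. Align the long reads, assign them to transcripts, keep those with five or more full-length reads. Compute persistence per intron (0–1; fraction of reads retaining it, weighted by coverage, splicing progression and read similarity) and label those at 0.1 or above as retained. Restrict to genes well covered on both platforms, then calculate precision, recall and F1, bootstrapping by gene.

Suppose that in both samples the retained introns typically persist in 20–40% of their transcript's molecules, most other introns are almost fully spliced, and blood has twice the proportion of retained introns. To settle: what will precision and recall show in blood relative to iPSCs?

Precision should be higher in blood, while recall should be about the same, provided each tool behaves similarly on the two libraries.

Recall is measured only among retained introns. These are retained to a similar degree in both samples, so having more of them does not make each easier to find. Precision depends on prevalence, because blood offers twice the true targets against a slightly smaller pool of spliced introns that could be miscalled. As a rough illustration, a tool with 50% recall and a 5% false positive rate has 34% precision when 5% of introns are retained, and 53% when 10% are. The gain approaches twofold for poor callers and shrinks for good ones. F1 should rise with it.

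Could the five-read minimum distort this? Five reads will miss an intron retained in 20–40% of molecules roughly 8–33% of the time, making some correct calls look false. However, that is the worst-covered case, and it falls to about 1–11% at ten reads. Both samples face the same filter, and it would take a severe loss of reference positives in blood alone to cancel a twofold difference. It lowers measured precision somewhat without changing the expected direction.

I will rank tools within each sample, using the gene-level bootstrap intervals, and report prevalence beside the scores, since higher precision in blood is expected even from an unchanged caller.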